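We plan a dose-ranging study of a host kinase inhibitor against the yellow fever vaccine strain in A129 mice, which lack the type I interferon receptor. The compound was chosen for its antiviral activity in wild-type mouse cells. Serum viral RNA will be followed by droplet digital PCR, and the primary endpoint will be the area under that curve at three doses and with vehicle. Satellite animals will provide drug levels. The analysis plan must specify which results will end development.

**Rationale.** A flat dose response will not be sufficient to end development. A host-directed drug can be inactive in the very cells of the strain used to test it. Trifluoperazine, for instance, inhibits dengue in wild-type macrophages but fails in interferon-receptor-deficient AG129 mice and their macrophages. Our inhibitor might share this behavior, and more precise serum measurements would not tell us whether it does.

**Supporting experiment, to be completed before dosing.**

1. Bone marrow-derived macrophages will be prepared in parallel from A129 and wild-type mice.
2. Infected cultures from each strain will receive inhibitor or vehicle, with the same inoculum, drug concentration and harvest time. A pilot will set these conditions.
3. Viral RNA and infectious titer will both be measured.
4. A comparison will be accepted only if treated cells remain viable and the virus grows in the vehicle wells.

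**Calculation.** For each strain and readout, inhibition will be the mean log10 value with vehicle minus the mean log10 value with drug, reported with a confidence interval. Each strain serves as its own reference, since baseline virus growth may differ. Any gap in inhibition will be reported simply as a strain difference. Assigning it to a pathway would require receptor blockade or background-matched knockouts.

**Rules if the animal endpoint shows no benefit.**

1. If A129 macrophages respond and exposure was adequate, the failure will count fully against the compound.
2. If they respond but exposure was inadequate, dosing will be revised.
3. If only wild-type macrophages respond, efficacy will be entered as unresolved. The cell result will not justify advancement, as the compound may yet prove useless in an intact host.

Under the third rule, we will hold the compound and test it in interferon-competent primary human cells before deciding on development.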